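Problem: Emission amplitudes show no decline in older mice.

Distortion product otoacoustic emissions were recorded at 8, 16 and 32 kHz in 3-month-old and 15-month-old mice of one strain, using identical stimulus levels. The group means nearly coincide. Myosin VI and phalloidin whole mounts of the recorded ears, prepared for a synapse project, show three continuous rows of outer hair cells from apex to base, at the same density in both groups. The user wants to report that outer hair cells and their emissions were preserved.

Emission amplitude does not measure cell number, and an aging mouse can keep nearly normal responses with half or more of its outer hair cells missing at the corresponding place. This causes trouble when survival is inferred from emissions alone, or when a healthy base is taken to represent an unexamined apex. Here, the recorded ears have already been examined along their full length, and their densities match those of young mice of the same strain. There is no extensive loss for the emissions to hide, so the straightforward reading is right.

Complete the ordinary analysis.

1. Confirm from the session records that the probe was calibrated and properly sealed for both groups.
2. Check that responses clear the noise floor by your laboratory's usual margin, applying the same rule at both ages.
3. Treat each mouse as one observation. If both ears were recorded, average them or use a model that accounts for the pairing.
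4. At each frequency and stimulus level, subtract the mean young amplitude from the mean older amplitude. Give the difference in decibels with a confidence interval, so that readers can see how large a decline remains compatible with the data.
5. Present the existing cell densities and representative images alongside the amplitudes, identifying their positions along the cochlea.
6. State the conclusion directly: "Emission amplitudes were maintained at the levels tested, and outer hair cells were preserved from apex to base at 15 months."

No additional animals, staining or electron microscopy are needed to support that sentence. Keep it tied to the strain, sex and ages examined, since it does not predict what will happen later in life. The lack of a decline is a reportable finding and needs no further troubleshooting.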